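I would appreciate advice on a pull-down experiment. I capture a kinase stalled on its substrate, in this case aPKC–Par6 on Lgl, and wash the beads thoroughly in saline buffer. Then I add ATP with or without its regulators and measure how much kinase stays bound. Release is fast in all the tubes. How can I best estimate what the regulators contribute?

Your thorough washes contain no nucleotide. The complex probably emerges empty, letting ATP bypass the slow ADP departure that the regulators appear to accelerate.

Rebuild the stalled state by incubating the beads with 10 µM ADP and 10 mM MgCl2, trying 10–15 minutes. At 16 °C, add regulators and immediately 100 µM ATP, then compare early release rates with ATP alone over 15 minutes. This mechanism is inferred, so confirm that loading suppresses ATP-only release and that the regulators restore it.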